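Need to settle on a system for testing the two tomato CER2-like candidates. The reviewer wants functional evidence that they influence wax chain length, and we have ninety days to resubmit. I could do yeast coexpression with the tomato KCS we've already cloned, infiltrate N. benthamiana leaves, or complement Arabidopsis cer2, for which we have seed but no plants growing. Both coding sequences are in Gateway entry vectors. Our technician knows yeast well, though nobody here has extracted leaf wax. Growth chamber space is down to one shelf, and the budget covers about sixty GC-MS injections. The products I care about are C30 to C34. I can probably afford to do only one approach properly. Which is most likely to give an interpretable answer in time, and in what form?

Go with yeast coexpression. Your technician knows it, it needs no chamber space, and yeast makes almost nothing at C30 to C34, so new products stand out. Expect a first answer in five or six weeks. The main risk is the partner, because CER2-like proteins work with only certain KCSs, chiefly the CER6 type. Include Arabidopsis CER6 from the start as insurance.

Recombine the candidates into a constitutive Gateway vector such as pAG425GPD-ccdB (LEU2), with each KCS also behind GPD on a high-copy URA3 plasmid, in a diploid with its own elongase intact, such as INVSc1. Check that the entry clones have stop codons. Make eight strains: empty vectors, each KCS alone, the four KCS and candidate pairs, and CER6 with Arabidopsis CER2 as the positive control. Use empty vector where needed so that all grow in the same double dropout. Four independent transformants each takes 32 injections, leaving about ten for a pilot, standards and blanks, and eighteen for candidate-only controls and repeats, ideally in a second diploid such as BY4743.

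Grow 20 mL cultures in 2% glucose for 72 hours at 30°C. A 48-hour galactose induction from GAL1 works for some pairs, but with others it raises amounts without revealing longer chains. Which applies to tomato is uncertain, so I'd start with GPD. Add 23:0 internal standard to the dried pellets, transmethylate in 2.5% sulfuric acid in methanol at 80°C for two hours, and extract with hexane. Before running the full set, confirm that the positive control makes 30:0 and that a C34 methyl ester standard elutes, since routine FAME programs often end too early.

The figure for the reviewer is the amount of each fatty acid from C24 to C34, with and without each candidate, showing individual replicates and backed by mass spectra. A shift supports the claim that the candidate alters the chain length of wax precursors in yeast, so use that wording. State the promoter, medium, time and host, since the longest product here may fall short of the limit in tomato. A negative calls for a western blot of a tagged version, but is inconclusive even if the protein is there.

N. benthamiana is the fallback if the proteins won't express in yeast, though native wax complicates interpretation. Complementing cer2 is better only if the reviewer insists on evidence in plants, and would need an extension, since reaching T1 stems takes four to five months.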